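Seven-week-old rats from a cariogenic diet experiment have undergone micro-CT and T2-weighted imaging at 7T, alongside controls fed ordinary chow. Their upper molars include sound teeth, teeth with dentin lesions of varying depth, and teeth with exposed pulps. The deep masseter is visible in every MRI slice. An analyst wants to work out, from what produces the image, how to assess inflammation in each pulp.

T2-weighted signal depends on tissue water and its mobility, so edema can brighten pulp. However, healthy horns are already bright, and sparse inflammation changes their appearance little. It follows that horn brightness neither establishes nor excludes early pulpitis.

As inflammation advances, more coronal pulp becomes bright without a detectably higher peak. The informative quantity is therefore extent, read across adjacent slices against age-matched sound teeth.

Scanner units are arbitrary, so quantification needs a reference, such as muscle confirmed stable on T2 maps. This suggests:

Spread = coronal pulp voxels above a muscle-normalized threshold / all coronal pulp voxels.

Sound controls must set both the threshold and the normal range. This fraction is unvalidated, so check it against held-out sound teeth and histology.

At exposures, severe inflammation lowers signal, possibly by reducing free water. That requires a second measure:

Ratio = maximum pulp intensity beneath the lesion / maximum deep masseter intensity in the same slice.

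Maxima resist the dark dentin that drags means downward. They also pick up any neighboring bright pulp, so the region must stay local to reveal a dark zone.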